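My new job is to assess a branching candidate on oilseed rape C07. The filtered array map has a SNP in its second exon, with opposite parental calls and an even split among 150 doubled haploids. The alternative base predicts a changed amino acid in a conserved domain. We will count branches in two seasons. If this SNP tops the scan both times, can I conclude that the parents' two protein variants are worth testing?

I would be translating an indirect signal into a sequence, although the genome holds another sequence much like it. When the intended source disappears, its relative's signal can be labelled as a new version of it.

My "alternative base" might therefore belong to the A homoeologue, in a parent with no C copy at all. The QTL position would be right, but I would be testing a C protein that neither parent makes, while ignoring any neighbouring genes lost with it.

Parental contrast and 1:1 segregation can both survive such a loss, probably through cross-hybridisation, so copy presence comes first. I'll sort the unfiltered markers by position and look for neighbours failing in one parent and the same half of the lines. Then I'll Sanger sequence both parents with primers shared by A and C, across diagnostic bases. A-only peaks would suggest a loss. If both show double peaks, I'll confirm the substitution in the C copy before making constructs.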